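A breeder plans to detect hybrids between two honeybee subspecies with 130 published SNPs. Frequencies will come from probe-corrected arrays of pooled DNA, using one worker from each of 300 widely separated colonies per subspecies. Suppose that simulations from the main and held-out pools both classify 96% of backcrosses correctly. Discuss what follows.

Sampling close relatives is a familiar danger, but one worker per widely separated colony deals with it.

The two estimates, however, share an assay, and whatever it overlooks will be overlooked twice. Two PCR tests can likewise miss the same parasite type in a mixed Giardia infection, probably because both preferentially amplify another.

Here the overlooked component could be rare shared alleles. Their loss possibly explains why corrected salmon pools can inflate Fst. If bee pools behave similarly, 96% is too high.

Held-out pools therefore establish repeatability but cannot exclude inflated divergence. The breeder should type some workers both ways and compare Fst against a common reference. Pooled zeros and ones should become 0.025 and 0.975, and each frequency f should be replaced by the first Beta(kf, k(1 − f)) draw nearer the other subspecies. Starting from 200, k should be reduced until panel Fst drops by at least any measured inflation, and power then recalculated.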